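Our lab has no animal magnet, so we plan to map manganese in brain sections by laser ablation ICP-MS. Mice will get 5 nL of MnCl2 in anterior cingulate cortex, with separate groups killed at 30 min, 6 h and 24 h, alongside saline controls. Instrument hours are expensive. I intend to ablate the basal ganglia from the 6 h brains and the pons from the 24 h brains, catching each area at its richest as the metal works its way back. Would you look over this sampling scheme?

Measure both areas at both times, because your scheme probably catches each at its weaker moment. Changing the detector leaves the transport unchanged. At around 5 mm/h, manganese can cover an 8 mm route in under two hours, and such a small deposit is largely gone within a day. Direct targets, even the pontine locus coeruleus, can therefore be losing metal by 24 h. The nearer globus pallidus and substantia nigra reticulata may keep accumulating it, possibly from the loaded striatum.

1. Save instrument time by ablating small bilateral fields over those three nuclei, plus the injection site.
2. Calibrate against matrix-matched standards and subtract each region's saline-control mean.
3. Use the 30 min group to assess early spread.
4. Fit concentration against region, time and their interaction, with mouse as a random effect. Time is a comparison between animals here.
5. Confirm that the cortical deposit shrank, and inspect the ventricle border beside the locus coeruleus for spillover.

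These expectations rest on limited MRI evidence, so run a few brains first to check both direction and detectability.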